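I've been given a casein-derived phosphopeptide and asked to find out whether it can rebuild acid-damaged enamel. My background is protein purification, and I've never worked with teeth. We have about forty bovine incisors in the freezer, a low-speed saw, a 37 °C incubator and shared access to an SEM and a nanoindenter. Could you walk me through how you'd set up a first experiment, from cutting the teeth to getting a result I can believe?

I'd soften polished enamel with acid, treat it, and measure hardness recovery. Practise on a few teeth first.

Cut 4 × 4 mm blocks from crack-free front faces under water cooling. Embed in resin, grind flat with 600 to 2500 grit without reaching dentine, polish to 1 µm and sonicate. Store them moist. Varnish one third as a sound reference, etch in 0.3% citric acid, pH 3.2, for about five minutes, rinse, then varnish another third to preserve the damage.

Randomize ten blocks each to peptide, vehicle and 1,000 ppm fluoride, treating teeth as replicates. Apply for five minutes twice daily, starting at 1% peptide. Between treatments, incubate at 37 °C in 10 mL per block of 1.5 mM calcium chloride, 0.9 mM potassium phosphate, 130 mM KCl and 20 mM HEPES, pH 7.0. Change daily for seven days. Check beforehand that this artificial saliva stays clear for a day at 37 °C, and don't strengthen it to save time, since disordered mineral can then coat every group and hide a peptide effect. Add a calcium phosphate-loaded peptide group too, since these peptides work mainly as carriers and can inhibit growth alone.

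Rinse well, peel the varnish and make ten indents per zone, blinded, at about 200 nm depth and consistent hydration. Expect 3 to 5 GPa for sound enamel. Do SEM last, including cross sections.

Believe recovery that beats vehicle, survives sonication and repeats. If your target is decay, use subsurface lesions and cross-sectional hardness instead.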